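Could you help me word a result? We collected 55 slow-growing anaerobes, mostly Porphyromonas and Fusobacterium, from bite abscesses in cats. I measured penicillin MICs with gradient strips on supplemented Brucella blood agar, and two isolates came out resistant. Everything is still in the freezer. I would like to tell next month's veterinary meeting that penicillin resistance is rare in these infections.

Before saying "rare", retest the 53 apparently susceptible isolates by agar dilution, with the other two alongside, using the same breakpoint. Present that rate. Strips can read penicillin MICs too low in fastidious anaerobes, perhaps hiding around half of the resistance, and confirming only your two would find none of it. The size of this effect is poorly established, so let your own retest supply the number. If time runs out, say that two of 55 were resistant by strip, susceptible results were unconfirmed, and the true frequency may be substantially higher.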